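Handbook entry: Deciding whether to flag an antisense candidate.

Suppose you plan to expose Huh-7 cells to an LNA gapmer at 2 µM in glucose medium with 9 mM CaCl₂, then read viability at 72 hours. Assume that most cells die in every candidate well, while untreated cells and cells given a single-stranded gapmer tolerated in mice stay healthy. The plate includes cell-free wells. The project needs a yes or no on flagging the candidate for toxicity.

A viability signal comes from the cells that survive treatment, and their survival can depend on the medium. In Huh-7 cells loaded using calcium, one LNA gapmer that harms mouse liver in its liver-targeted form leaves considerably more survivors in glucose than in galactose. That matters when a glucose result looks mild or negative. Here the candidate already kills most cells in glucose, so the ordinary reading stands.

1. Subtract the cell-free signal from every well, because medium and reagent contribute background.
2. Divide by the corrected untreated signal, so that survival is expressed against cells given the same medium and calcium.
3. Record the tolerated gapmer's value beside the candidate's. Its healthy wells show that the dosing conditions alone do not account for the loss.
4. Describe the finding as toxicity in Huh-7 cells at 2 µM and 72 hours, since that is what the plate measures.
5. Flag the candidate now, without a galactose run, because no result in a second medium would remove the flag.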